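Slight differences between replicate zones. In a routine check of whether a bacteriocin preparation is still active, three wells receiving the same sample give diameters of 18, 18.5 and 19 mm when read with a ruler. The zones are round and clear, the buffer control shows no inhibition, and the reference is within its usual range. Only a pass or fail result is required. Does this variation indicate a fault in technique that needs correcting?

No, that variation is normal, and the preparation passes. Your readings are all within 0.5 mm of the 18.5 mm mean, which is about as closely as a zone edge can be read with a ruler. Round, clear zones, a negative buffer control and a reference in its usual range all show that the assay is working.

Record the three diameters and the control results, and carry on with the same technique. There is no need to repeat the test.

In future runs, it would only be worth investigating if:

- Replicates repeatedly differ by more than about 2 to 3 mm, in which case check the loading volumes and that plates are poured level.
- The sample's zones shrink over successive checks while the reference holds steady, which suggests it is losing activity. A twofold dilution series will show that more sensitively than a single diameter.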